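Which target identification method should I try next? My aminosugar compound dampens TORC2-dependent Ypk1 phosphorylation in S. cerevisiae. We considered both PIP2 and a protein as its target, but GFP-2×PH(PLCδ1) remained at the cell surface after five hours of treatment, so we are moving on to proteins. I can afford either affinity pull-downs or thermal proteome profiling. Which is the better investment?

Hold off on both, because your images have not eliminated PIP2. Neomycin also impairs PIP2-dependent signaling without dislodging that sensor, probably because the sensor protects the lipid it occupies. You could spend your budget seeking a protein target that doesn't exist.

Repeat the imaging with PIP2 moderately reduced. Introduce galactose-inducible myristoylated p110α, which phosphorylates PIP2, and prepare a kinase-dead partner strain. Avoid kanMX if your compound is an aminoglycoside. Shift raffinose cultures to 2% galactose for five hours, with or without compound. Make sure active enzyme alone removes only part of the labeling, and retune induction if necessary.

Count over 100 cells per condition in three or more experiments, and ask whether treatment costs the active strain more percentage points of labeled cells. Also compare growth of sensor-free cells carrying soluble p110α or its inactive control on the same galactose plates containing compound.

If lowering PIP2 enhances both effects, fund a total PIP2 measurement to separate sequestration from depletion. If neither changes, proteomics becomes a better bet, though a test built on one compound cannot exclude every lipid binder.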